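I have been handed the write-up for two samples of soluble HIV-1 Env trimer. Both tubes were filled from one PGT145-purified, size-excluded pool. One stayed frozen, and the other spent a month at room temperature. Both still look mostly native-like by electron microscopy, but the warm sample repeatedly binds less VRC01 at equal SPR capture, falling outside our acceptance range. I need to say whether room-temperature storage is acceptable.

Blaming the PGT145 column would wrongly excuse a storage failure. I would suspect purification if these samples had come off different antibody columns, since each can select its own glycoforms and shift distant epitopes without visibly changing the trimer. But my tubes came from one finished pool, so they began with the same population.

I can read this as an ordinary stability comparison. I will express the warm sample's binding relative to the frozen control, include the replicate variation, report that it fails our limit and recommend keeping the protein frozen.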